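A silent receptor in serum-starved cells might suggest that they never stimulate it themselves, especially when added growth factor works. Yet starvation can lower their own supply of that factor, which probably explains the silence.

Likewise, muscle precursors that form few fibres after receiving DNA in suspension might seem poor at fusing. They do better when treated while attached, possibly because detachment and concentrated delivery reagent stress them. Both readings attribute to cells what their preparation has done.

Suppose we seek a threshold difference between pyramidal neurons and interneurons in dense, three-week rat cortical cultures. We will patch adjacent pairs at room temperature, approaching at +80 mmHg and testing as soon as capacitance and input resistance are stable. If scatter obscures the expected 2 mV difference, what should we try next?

Here too a routine step acts on the cells just before the assay. Sealing is the counterpart of starvation or detachment, and stable electrical properties reassure as falsely as the working growth factor. The approach mechanically evokes a calcium wave in about a third of nearby neurons, lowering their thresholds by around 2 mV while resistance and capacitance stay put. Mixing responders with unaffected cells adds scatter that looks biological.

Starvation and detachment can be skipped, but a seal's effects must be outlasted. Before collecting more pairs, reduce pressure to the minimum that keeps the tip clean. Test neither neuron until at least five minutes, preferably ten, after the latest seal or failed approach, and keep that interval identical throughout.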